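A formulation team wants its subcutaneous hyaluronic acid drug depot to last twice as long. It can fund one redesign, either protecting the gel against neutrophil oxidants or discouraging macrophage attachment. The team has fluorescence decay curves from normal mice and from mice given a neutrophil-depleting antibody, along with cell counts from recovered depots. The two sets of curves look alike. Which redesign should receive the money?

The choice depends on how cell numbers become a decay rate. Let N be the normal depot neutrophil count, q the oxidant output per cell, and f the depleted count divided by the control count. Oxidant supply is then fNq. As an illustration, suppose breakdown saturates at supply S:

rate = maximum rate × min(1, fNq/S).

If Nq is ten times S, removing nine cells in ten changes nothing. Matching curves thus fit both irrelevant neutrophils and essential ones, and cannot select a redesign.

To separate these cases, push q toward zero using gp91phox-deficient mice, with controls matched for sex and background. Then push f toward zero by irradiation and let it recover through stem cell transplantation, sampling depots along the way. Neutrophil-driven oxidation predicts persistence in the mutants and a plateau that ends when neutrophils return. Hydrolyzing oxidized alginate should be unaffected by irradiation.

If those predictions hold, fund oxidant protection. Saturation is a plausible but unproven explanation, and both tests affect macrophages too, so confirm the redesigned depot's lifetime directly.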